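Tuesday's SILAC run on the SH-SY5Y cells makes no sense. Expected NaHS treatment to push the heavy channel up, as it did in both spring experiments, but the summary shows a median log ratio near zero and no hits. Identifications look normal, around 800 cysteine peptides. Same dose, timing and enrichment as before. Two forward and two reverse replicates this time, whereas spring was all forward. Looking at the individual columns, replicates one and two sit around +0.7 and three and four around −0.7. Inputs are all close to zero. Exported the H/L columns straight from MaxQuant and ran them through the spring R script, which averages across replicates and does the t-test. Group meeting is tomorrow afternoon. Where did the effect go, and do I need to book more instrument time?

Your effect is almost certainly there, and you shouldn't need more instrument time. In the reverse replicates the treated cells are light, so an increase gives a negative log H/L. The spring script averages +0.7 and −0.7 to zero.

- Confirm from your sample sheet that three and four are the reverse pair.
- Multiply their log ratios by −1, inputs included, then rerun the averaging and t-test.
- Plot forward against reverse. After flipping, real responders are positive in both, while light contaminants disagree.

Expect a median near +0.7, about 1.6-fold if that is log2. Avoid median-centering the enriched ratios, which would erase a global increase. Add a label orientation column to the script, and show the plot tomorrow, because surviving a label swap strengthens the spring result.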